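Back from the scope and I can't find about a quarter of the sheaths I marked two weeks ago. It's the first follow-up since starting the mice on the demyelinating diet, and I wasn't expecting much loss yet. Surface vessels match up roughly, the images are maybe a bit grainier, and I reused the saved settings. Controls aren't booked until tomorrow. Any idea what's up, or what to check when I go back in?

My best bet is that you're losing dim sheaths in the noise. Assuming cuprizone, a quarter gone at two weeks would be early, and grainier images at the same settings suggest less signal. I'd check in this order:

1. Compare brightness with baseline in surviving cells and, ideally, structures unaffected by the diet. If the missing sheaths were mostly deep or faint, suspect detection. Look for window haze, bone regrowth, bubbles or a dirty objective, and measure power at the sample. Clean up, then raise power cautiously to match baseline quality.

2. Check alignment, since roughly matching surface vessels can hide a tilt. If losses cluster at one side or at the stack boundaries, realign on deeper cell bodies and add 20 to 30 µm above and below.

3. Look for real loss. Sheaths missing beside crisp neighbors, especially when they share a fading or absent soma, point to dying oligodendrocytes. Cuprizone can also reduce reporter expression before myelin goes, so confirm with reflectance imaging or endpoint MBP staining.

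A fluorescent reference slide will test the scope today if you have an earlier reading. Similar losses in tomorrow's controls would point to imaging, although good controls won't rule out cloudy windows in these mice. Until then, score doubtful sheaths as unassessable and revisit them in a few days.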